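In live Salmonella enterica briefly shaved with trypsin, secreted proteins such as the flagellar regulator FlgM turn up in the shaved sample yet go undetected in the no-trypsin control, even after that control is digested overnight. Shaving uses a protease to clip exposed proteins from cells for identification by mass spectrometry. The usual analysis assumes that secretion contributes equally to both samples, so subtracting the control would count these as surface proteins, whether or not they are.

The cause is unknown. Trypsin damage to flagella may trigger export, or trypsin may free protein already attached to the cells. Intact protein might also be lost from the control during handling. Trypsin-only detection cannot tell these apart, so it does not establish surface location.

The pattern occurs in washed, mid-log cells and varies by strain. FlgM appears consistently in some strains and barely in others. The secreted Sip proteins are also trypsin-only in some strains, but can be missing from both samples. Whether this extends to E. coli, other bacteria, other export routes or other proteases isn't established, so check in those cases too.

The check fits into the experiment itself. These settings are workable, though not known to be the best.

1. Split one washed culture. Incubate the portions in 1 mL phosphate-buffered saline (PBS) for 15 minutes at 37°C, with and without 2 µg trypsin.
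2. Spin out the cells and pass the supernatants through 0.2 µm filters.
3. Mix 0.5 mL of each supernatant with 0.5 mL PBS and digest with 2 µg fresh trypsin for 20 hours at 37°C. This usually yields more peptide identifications than shaving alone, up to about double.
4. Remove the trypsin with a 10 kDa spin filter and identify the peptides by mass spectrometry.
5. Classify hits by annotation as surface-anchored, secreted or cytoplasmic. Compare known secreted proteins between samples, and watch ribosomal proteins and elongation factor Tu for signs of lysis.

If known secreted proteins are similar in both samples, use the control as usual for those proteins. If they appear in neither, the check is uninformative until you confirm that the strain secretes them. If they are trypsin-only, do not trust subtraction for location.

Detection still shows that a strain can make a protein, whatever the cause. When location is the question, report trypsin-only secreted proteins as showing protease-dependent recovery, and confirm surface candidates by an independent method.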